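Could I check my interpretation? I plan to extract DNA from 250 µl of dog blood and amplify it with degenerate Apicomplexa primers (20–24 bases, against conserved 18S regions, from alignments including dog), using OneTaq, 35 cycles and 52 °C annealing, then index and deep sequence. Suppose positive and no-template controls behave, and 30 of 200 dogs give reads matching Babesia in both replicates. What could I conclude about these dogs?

My first thought is about what else degenerate primers might amplify at 52 °C. Conserved 18S regions are shared widely among eukaryotes, so some product from dog, filarial worms or other protozoa is possible, and bacterial DNA could occasionally misprime. That would matter if a gel band were the result. Here the products are sequenced, and an off-target molecule would have to resemble Babesia across the region between the primers to be miscalled. Worm, bacterial and dog sequences should be readily distinguishable. They could use up reads and reduce sensitivity, although including dog in the alignments helps limit the largest competitor, but they would not explain these thirty positives.

I also consider whether Babesia sequence could have moved between samples, through carryover or index misassignment. To overturn the finding, that would have to affect the same dogs in both replicates while sparing the no-template controls. Sporadic contamination is unlikely to do so, and nothing described suggests a systematic problem. I would look twice at any dog with only a trace of reads, but I see no reason to doubt the group.

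That leaves the meaning of the DNA itself. Babesia lives in red cells, so its DNA in blood is good evidence of current or very recent infection. It does not establish that the parasite is causing illness, since dogs can be healthy carriers.

I would conclude that these 30 dogs had Babesia DNA in their blood and were very probably infected when sampled. That is a detected prevalence of 15% in this group, with a 95% interval of roughly 11–21%. I would name species only where the amplified region distinguishes them, and describe the other 170 dogs as having no confirmed detection, since very low parasitaemia can be missed.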